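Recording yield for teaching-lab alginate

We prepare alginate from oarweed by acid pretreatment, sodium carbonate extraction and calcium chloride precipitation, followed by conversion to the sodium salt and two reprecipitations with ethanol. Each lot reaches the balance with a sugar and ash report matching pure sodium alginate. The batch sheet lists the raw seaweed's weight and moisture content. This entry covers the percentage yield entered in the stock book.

A precipitate's weight measures alginate only to the extent that the precipitate is alginate. Calcium solids taken straight from very dilute acid or alkali extracts can be mostly other substances. These lots have been purified and their composition verified, so ordinary weighing is appropriate.

1. Match the lot number to its report, because that document supports the name on the jar.
2. Dry the product to constant mass, because leftover water or ethanol would count as yield.
3. Cool it in a desiccator and weigh it promptly, because the powder takes up moisture from the air.
4. Multiply the raw seaweed weight by one minus its moisture fraction, so that the starting material is also on a dry basis.
5. Calculate 100 × dry product mass ÷ dry seaweed mass. No composition correction is needed, since the report already establishes purity.
6. Enter the result as "sodium alginate, percent of raw dry seaweed". Stating the basis matters because pretreatment removes mass, and dividing by the pretreated weight would give a higher figure.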